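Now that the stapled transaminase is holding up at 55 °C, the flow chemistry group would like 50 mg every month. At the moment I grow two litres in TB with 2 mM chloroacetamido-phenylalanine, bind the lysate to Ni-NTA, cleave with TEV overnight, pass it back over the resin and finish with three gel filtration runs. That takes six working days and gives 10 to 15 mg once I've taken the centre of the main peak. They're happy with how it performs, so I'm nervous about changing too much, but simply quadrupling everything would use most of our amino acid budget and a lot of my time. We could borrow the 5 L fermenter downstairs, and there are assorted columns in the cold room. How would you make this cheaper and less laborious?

I'd get more cells out of each gram of amino acid and cut the purification to one nickel column and a desalt. You may be discarding plenty of good enzyme, so start with the purification and change one thing at a time.

1. On your next normal prep, measure total activity at each step, including the nickel flow-through and gel filtration shoulders. If the shoulders match the centre in specific activity and stability, pool them. Check earlier fractions for crosslinked chains on a reducing gel, since His tagging with nickel purification may encourage them with this amino acid. If that loss is large, compare a small prep expressed without the tag, purified by ion exchange and stapled overnight at pH 8.5, as TEV cleavage may come too late.

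2. Take a quarter of that nickel eluate and simply desalt it, leaving the tag on. Check closure, since the staple may currently be finishing during the overnight digest. If it performs, dropping TEV, reverse nickel and gel filtration should save two or three days.

3. Heat part of the desalted sample at 55 °C for 15 minutes with 0.1 mM PLP, then spin. This should remove many host proteins and possibly unstapled enzyme. Keep this step if purity improves with little activity lost. If crosslinked aggregates hurt performance, try ion exchange or a single run on a larger gel filtration column.

4. Compare 0.5, 1 and 2 mM amino acid in 50 mL cultures, added shortly before induction. Also try growing without it, then inducing in a quarter of the volume of fresh, supplemented TB in baffled flasks. Choose by active enzyme per gram of amino acid.

5. Make two or three months' supply at once. Flash-freeze aliquots with PLP and 10% glycerol, after checking that one survives thawing.

The fermenter is worthwhile if someone can help you run it fed-batch, since the saving comes from high cell density. At flask densities, five litres would give only 25 to 40 mg at the same cost per milligram.

Before switching, have the flow group compare old and new material for conversion, lifetime at 55 °C and back pressure, and confirm stapling. If you keep the His tag, ask whether they could immobilise the enzyme through it, too. Loading clarified lysate onto a metal affinity carrier could replace most of your purification, provided the staple still closes within each chain.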